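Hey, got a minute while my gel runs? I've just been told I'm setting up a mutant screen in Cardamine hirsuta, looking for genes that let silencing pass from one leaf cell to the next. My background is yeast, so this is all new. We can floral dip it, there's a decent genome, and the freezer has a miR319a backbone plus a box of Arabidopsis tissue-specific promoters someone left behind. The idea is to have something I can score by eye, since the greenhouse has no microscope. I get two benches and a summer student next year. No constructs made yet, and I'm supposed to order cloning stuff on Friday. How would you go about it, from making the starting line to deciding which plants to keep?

I'd silence a chlorophyll gene from the epidermis, so bleaching requires movement into the mesophyll. Vein-driven (SUC2) halos partly reflect phloem delivery, which can mask cell-to-cell defects.

1. Design a miR319a-based amiRNA against Cardamine SUL (CHLI). For Friday, order oligos, a Basta-selectable binary vector and, unless it's in the box, the epidermal ATML1 promoter. This is an Arabidopsis design, so check epidermal specificity with a GFP fusion on a borrowed microscope.
2. Dip generously, since transformation is inefficient. Choose a homozygous, single-locus line that's clearly pale but fertile. Allow about a year.
3. Pilot 0.2 to 0.4% EMS overnight, then grow about 1,000 M1s, harvesting in small pools. Bag them, because the pods explode.
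4. Have the student screen successive M2 sowings under even light.
5. Keep fertile plants with heritable, partial regreening, then backcross. Fully green plants often have broken transgenes or silencing machinery. Prioritise those with intact epidermal silencing and normal amiRNA levels, but keep those with less amiRNA if their mesophyll/epidermis ratio is below the parent's, which suggests impaired movement.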